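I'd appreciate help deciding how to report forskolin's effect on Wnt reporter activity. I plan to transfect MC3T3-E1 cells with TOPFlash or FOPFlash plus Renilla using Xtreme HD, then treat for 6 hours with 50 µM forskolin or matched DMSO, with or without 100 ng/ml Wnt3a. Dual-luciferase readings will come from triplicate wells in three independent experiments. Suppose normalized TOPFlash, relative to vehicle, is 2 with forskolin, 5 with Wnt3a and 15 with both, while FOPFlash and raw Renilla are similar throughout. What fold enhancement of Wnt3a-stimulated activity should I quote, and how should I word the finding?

I start with the denominator. The question is what forskolin does to cells already receiving Wnt3a, so the comparison is 15 against 5, or threefold. The value of 15 describes both treatments together relative to vehicle. Subtracting baseline would give 14 over 4, or 3.5, but that still includes forskolin's own effect and is harder to explain.

Next I wonder whether forskolin simply raises the reporter regardless of Wnt. It doubles basal activity, so additive effects would give 6 and multiplicative effects would give 10. The observed 15 exceeds both, the latter by 1.5-fold. Put another way, Wnt3a induces fivefold without forskolin and 7.5-fold with it. A formal claim of more than multiplicative interaction would depend on that margin holding across the three experiments on a log scale, but the threefold comparison does not depend on it.

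I also consider whether 50 µM forskolin, a fairly high dose, is acting nonspecifically. To account for the result, a general effect on transcription, luciferase or cell health would have to triple the ratio while leaving FOPFlash and raw Renilla unchanged. That is implausible, so I read the increase as TCF/LEF-dependent. Signalling through cAMP and PKA is a likely route, but this experiment does not isolate it, and naming forskolin as the cause needs no further control.

I would quote threefold and write: "Forskolin (50 µM, 6 hours) enhanced Wnt3a-stimulated TOPFlash activity threefold in MC3T3-E1 cells, from 5-fold to 15-fold relative to vehicle. Forskolin alone increased activity twofold, while FOPFlash and Renilla activities were similar across conditions." I would calculate the enhancement within each independent experiment, give its confidence interval and show all four conditions.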